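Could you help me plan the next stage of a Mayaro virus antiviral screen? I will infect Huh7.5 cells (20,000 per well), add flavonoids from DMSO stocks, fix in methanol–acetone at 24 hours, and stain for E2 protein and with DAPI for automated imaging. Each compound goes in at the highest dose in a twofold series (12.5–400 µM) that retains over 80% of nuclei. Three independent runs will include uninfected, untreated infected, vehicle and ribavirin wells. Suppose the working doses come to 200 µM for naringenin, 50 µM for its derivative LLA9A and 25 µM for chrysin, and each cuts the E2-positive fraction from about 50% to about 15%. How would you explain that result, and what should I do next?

My first thought is whether these cells could be present but too sick to make virus. Dying cells can stay attached and be counted, especially near the highest tolerated dose. But to take infection from 50% to 15% by death alone, roughly 70% of the would-be positive cells would have to be disabled while over 80% of nuclei remained. After 24 hours and the staining washes, I would expect damage on that scale to show as cell loss or shrunken, bright nuclei, which the DAPI images will reveal. A modest contribution is possible, but I doubt it would explain the effect. Simple cell loss is already largely handled by scoring a fraction.

I would therefore read this as antiviral activity, with about 70% fewer E2-positive cells, provided the matched vehicle is inactive and ribavirin works. LLA9A and chrysin achieve it at fourfold and eightfold lower doses than naringenin, although single doses cannot establish potency or selectivity, and E2 staining does not identify the step or target. Next I would run full dose-response curves alongside an ATP viability assay, confirm reduced infectious yield by plaque assay, and use time-of-addition experiments to separate entry from later effects.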